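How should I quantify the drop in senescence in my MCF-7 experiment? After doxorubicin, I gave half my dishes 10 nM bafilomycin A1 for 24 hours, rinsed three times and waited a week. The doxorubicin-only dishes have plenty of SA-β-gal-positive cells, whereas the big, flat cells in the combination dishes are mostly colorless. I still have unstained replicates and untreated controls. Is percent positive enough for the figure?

You may have no drop to quantify. Bafilomycin can nearly eliminate this lysosomal stain for a week despite rinsing, and your big, flat cells are still present. Rescore without making SA-β-gal a condition, even as part of a panel.

Feed replicates EdU for a full day and stain for p21. Your main readout is the share of cells that are EdU-negative, enlarged and p21-high, with the last two cutoffs at the untreated 95th percentile.

Then count another set, fix in 70% ethanol, and stain with propidium iodide plus RNase. Collect 10,000 or more events on a log scale, removing doublets but retaining giant cells. Anchor 2C on untreated cells and report cells above 4C both as a fraction and per dish. If polyploidy is rare, go by the images.

Don't use bright LysoTracker as reassurance, because it can rebound while SA-β-gal stays absent.

Most evidence comes from a single colon line, so test this in yours. Agreement between imaging and staining after doxorubicin alone, with only staining lost after the combination, points to interference.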